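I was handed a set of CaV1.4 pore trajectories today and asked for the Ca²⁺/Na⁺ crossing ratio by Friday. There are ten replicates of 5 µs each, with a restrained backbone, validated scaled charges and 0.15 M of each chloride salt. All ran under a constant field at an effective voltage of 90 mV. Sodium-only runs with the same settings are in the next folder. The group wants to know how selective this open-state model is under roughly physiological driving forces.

The main thing is to count complete passages for each ion, sum them over the replicates, and divide the calcium total by the sodium total. I will require an ion to travel all the way through the pore, so that rattling in the filter does not count.

Is there any reason to distrust that ratio? There would be if someone had turned the field up to hurry the sampling. At around 200 mV, simulated calcium pores can lose nearly all their preference, and I would need a separate low-voltage series. But these ran at 90 mV, a figure that already accounts for charge scaling and box height. All ten share it, so I can pool them, and no new simulations are needed.

The concentrations are equal, so the ratio needs no adjustment for them. Sodium events will probably be few, so I will attach an exact 95% interval, or a lower bound if there are none. The sodium-only folder gives me the routine check on calcium block. Then I will send the ratio, counts and voltage as the result for this model.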